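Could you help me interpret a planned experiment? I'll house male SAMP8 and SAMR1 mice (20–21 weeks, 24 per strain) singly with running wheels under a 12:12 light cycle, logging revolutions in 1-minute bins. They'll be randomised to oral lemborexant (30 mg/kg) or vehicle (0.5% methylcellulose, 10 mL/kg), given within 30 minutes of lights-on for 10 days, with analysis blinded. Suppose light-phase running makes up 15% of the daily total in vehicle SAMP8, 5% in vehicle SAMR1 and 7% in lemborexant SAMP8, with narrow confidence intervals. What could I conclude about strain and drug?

You could conclude that male SAMP8 mice of this age do about three times as large a share of their running in the normal rest phase as SAMR1 mice, and that lemborexant shifts this pattern most of the way towards the control strain. The drug lowers the light-phase share by 8 percentage points, closing about 80% of the 10-point strain gap.

The two vehicle groups establish the strain difference under matched conditions, while the randomised, blinded comparison within SAMP8 lets you attribute the reduction to lemborexant. The direction makes sense, since blocking orexin receptors at lights-on should reduce wake drive during the rest period.

Dosing at that hour could rouse the mice and prompt a little running. However, every group gets the same handling and volume at the same time, so the procedure is already accounted for in the drug comparison. To create the strain gap, a brief disturbance would have to provoke roughly a tenth of a day's running in SAMP8 alone, day after day. That is unlikely, and it doesn't change my reading.

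Report both differences with their confidence intervals, alongside absolute light- and dark-phase revolutions. Your lemborexant SAMR1 group will show, through the strain-by-treatment interaction, whether the response differs between strains. Since wheels record activity, describe the result as a disturbed daily rest–activity pattern in SAMP8 that lemborexant largely corrects.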